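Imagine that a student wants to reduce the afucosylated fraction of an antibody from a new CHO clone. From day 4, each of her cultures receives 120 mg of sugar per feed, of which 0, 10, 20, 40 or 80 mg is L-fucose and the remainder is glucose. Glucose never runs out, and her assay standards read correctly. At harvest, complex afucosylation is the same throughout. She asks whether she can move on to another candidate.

She can. You should hesitate when fucose has failed only as a bolus over a full glucose feed. Then you retest by swapping it for a substantial share of the glucose, which can reveal activity, although we cannot yet say whether ratio, dose or timing is responsible.

But look at her recipe. Fucose already makes up as much as two thirds of every feed. She should record it as inactive in this clone under these conditions. Laboratories get mixed results with such swaps, so check your own cells, just as she has.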